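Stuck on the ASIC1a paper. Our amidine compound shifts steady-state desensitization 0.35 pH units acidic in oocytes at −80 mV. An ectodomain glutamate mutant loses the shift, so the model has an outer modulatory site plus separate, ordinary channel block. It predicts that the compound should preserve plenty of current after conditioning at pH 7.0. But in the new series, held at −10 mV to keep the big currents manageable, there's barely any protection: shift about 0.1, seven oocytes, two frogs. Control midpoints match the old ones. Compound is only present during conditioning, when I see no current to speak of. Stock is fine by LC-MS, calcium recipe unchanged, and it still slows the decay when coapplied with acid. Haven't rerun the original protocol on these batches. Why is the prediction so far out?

My best bet is that the shift itself is voltage dependent, whereas your model assumes it isn't. An amidine is normally cationic, so if it protects by binding within the membrane field, moving from −80 to −10 mV would weaken that binding. One charge crossing half the field gives about a fourfold affinity change. The shift and the block may therefore share a site, with bound drug hindering desensitization like a foot in a door. The slowed decay doesn't argue against this, because it may be a separate, voltage-independent effect.

The mutant doesn't establish an outer site, since it could alter gating or coupling to the pore, especially if its drug-free midpoint has moved. Nor does silent conditioning exclude pore binding, because drug may reach the outer pore in closed channels or enter during rare openings, and blocked channels carry no current.

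A less likely explanation is an outer site coupled to voltage-dependent gating. A batch or solution difference comes third: matching controls are reassuring, but don't check the pH of the drug solutions.

I would proceed in this order:

1. Measure the shift at −80 and −10 mV in the same oocytes, alternating the order and checking pH after adding compound. Control the current with less cRNA or partial sodium replacement by NMDG. If the shift returns at −80, voltage is responsible.

2. Vary the conditioning voltage while keeping the test voltage fixed, stepping just before the acid pulse. Protection that follows conditioning voltage excludes a simple readout effect. Conditioning at −80 and testing at −10 may also solve your amplitude problem.

3. Measure block, protection and decay separately across several voltages and concentrations, in wild type and mutant, relative to each one's midpoint. Similar voltage dependence of block and protection favors a shared site, and a pore mutation that weakens both without moving the drug-free midpoint would strengthen the case.

4. If the shift stays small at −80, compare conditioning duration, washout timing and delivered concentration with the old series, then try another batch.

For your manuscript, report the shift with its holding potential and describe the glutamate as required for it. Hold off on assigning sites until you know each effect's voltage dependence. An outer site could still explain the slowed decay even if protection comes from the pore.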